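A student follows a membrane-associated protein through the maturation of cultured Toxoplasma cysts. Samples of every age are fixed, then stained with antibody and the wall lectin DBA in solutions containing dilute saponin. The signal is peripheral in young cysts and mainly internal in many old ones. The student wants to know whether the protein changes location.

Such images reflect both where a protein was and what survived staining.

1. Why might identical processing mislead? Detergent sensitivity changes with age, so continuous saponin can strip proteins such as GRA5 from mature cysts and mimic movement.

2. What should the student change? The student should apply 0.01% saponin once for 10 minutes, then stain and wash without detergent. A preserved rim suggests earlier extraction.

3. Why are parallel coverslips needed? Pulsed walls lack DBA staining at days 1 to 3. Continuous saponin reveals them at days 2 and 3, and 0.2% Triton X-100 does so at day 1.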